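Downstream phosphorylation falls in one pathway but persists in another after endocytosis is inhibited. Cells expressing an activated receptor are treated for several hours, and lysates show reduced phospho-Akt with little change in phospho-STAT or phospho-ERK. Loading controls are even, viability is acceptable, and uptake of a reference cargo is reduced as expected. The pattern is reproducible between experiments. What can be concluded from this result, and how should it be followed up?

Akt phosphorylation is selectively sensitive to the treatment. This fits a receptor that activates Akt from endosomes and STAT and ERK from elsewhere, but does not yet establish it.

Three alternatives need checking:

- Several hours of treatment may have depleted active receptor, with Akt responding first. Blot the existing lysates for total and phosphorylated receptor, plus total Akt, since even loading controls will not reveal selective loss. With mutant Kit, blocking clathrin alone can divert the receptor into raft uptake and faster degradation. This may not hold in your system, so if mature receptor falls, test for rescue by comparing vehicle, blocker, 1 µg/mL filipin (a raft disruptor) and both.
- The inhibitor may suppress PI3K/Akt independently of endocytosis. Test whether treated cells still respond to 100 nM insulin for five minutes. A preserved response argues against general pathway inhibition.
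- STAT and ERK may be maintained by other inputs. Confirm that inhibiting the receptor lowers both.

Next, run a time course at 0, 15, 30, 60 and 180 minutes with matched vehicle controls and a washout. Measure surface receptor alongside, because the reference cargo may use a different uptake route. An early, reversible fall in phospho-Akt, with surface receptor rising and total receptor steady, supports a requirement for internalisation. A late fall that tracks receptor loss points to abundance.

Confirm with an independent block, such as AP-2 knockdown or inducible dynamin K44A. If that agrees and receptor levels are preserved, you can conclude that full Akt activation requires endocytosis. Placing the signal on endosomes also takes spatial evidence, such as active receptor and PI3K colocalising with endosomal markers.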